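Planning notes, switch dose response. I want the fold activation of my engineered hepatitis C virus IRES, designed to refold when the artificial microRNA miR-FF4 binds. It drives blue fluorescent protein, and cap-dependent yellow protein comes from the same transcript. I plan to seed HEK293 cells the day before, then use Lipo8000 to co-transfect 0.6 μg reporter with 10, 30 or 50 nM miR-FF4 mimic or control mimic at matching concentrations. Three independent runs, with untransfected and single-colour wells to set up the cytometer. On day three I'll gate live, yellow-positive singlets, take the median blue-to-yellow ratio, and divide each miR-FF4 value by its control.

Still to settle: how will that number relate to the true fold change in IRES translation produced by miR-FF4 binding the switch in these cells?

The number should be a good estimate of the fold change in IRES translation at each dose. Both proteins come from one transcript, so plasmid uptake and message abundance largely cancel in the ratio, and dividing by the control gives activation over the unbound switch.

Could a mimic alter IRES output without binding the engineered site? Lipid exposure, duplex RNA stress and competition for Argonaute can all affect translation, but the control mimic imposes these at the same concentration in the same cells, so they divide out. What remains would have to be specific to the miR-FF4 sequence and also shift IRES translation substantially relative to cap-dependent translation. This artificial microRNA has no intended cellular target, and incidental seed matches usually repress genes only modestly, so that is an unlikely route to imitating or hiding a real switch response.

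The straightforward reading holds. I'll report the normalized ratio as fold activation at 10, 30 and 50 nM, giving the mean and spread across the three runs.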